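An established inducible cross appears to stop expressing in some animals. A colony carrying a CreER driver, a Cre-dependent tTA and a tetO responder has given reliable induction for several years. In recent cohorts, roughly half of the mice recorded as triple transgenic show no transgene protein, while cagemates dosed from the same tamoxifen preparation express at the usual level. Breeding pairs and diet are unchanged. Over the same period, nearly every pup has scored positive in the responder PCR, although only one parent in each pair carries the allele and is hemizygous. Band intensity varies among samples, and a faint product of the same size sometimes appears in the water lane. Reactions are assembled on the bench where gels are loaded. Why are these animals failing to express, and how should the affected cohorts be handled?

The nonexpressers almost certainly lack the responder and were mistyped through PCR product carryover from the gel bench. A hemizygous parent should transmit to half the pups, so near-universal positives and a band in water explain your 50% failure rate.

- Move PCR setup to a separate, bleach-cleaned area with dedicated pipettes, filter tips and fresh reagents.
- Retype affected cohorts and breeders from new biopsies, ideally with primers outside the old amplicon. Include water, extraction blank, wild-type and positive controls, and reject runs with contaminated negatives.
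- Reclassify animals by confirmed genotype, reanalyse the data and document the correction. Dosed mice lacking the responder can serve as controls.

Hold off culling or choosing breeders until then. Investigate recombination or silencing only if confirmed triple transgenics still fail to express.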